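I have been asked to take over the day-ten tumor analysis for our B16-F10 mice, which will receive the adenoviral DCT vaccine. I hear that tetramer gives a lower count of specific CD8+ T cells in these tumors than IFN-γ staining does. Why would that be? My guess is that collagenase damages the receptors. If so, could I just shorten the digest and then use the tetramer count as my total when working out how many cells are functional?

I should expect the lower count, but I can't assume the enzyme is responsible. A likely explanation is that cells with few or low-affinity receptors hold tetramer badly while still responding to plenty of peptide. That isn't settled, and processing damage remains possible.

I can test my own handling by halving a vaccinated mouse's spleen, preparing one half gently and the other like a tumor, and running both assays on each. If the tumor treatment opens a gap, I will improve the handling. If it doesn't, I will keep the digest.

Either way, I won't use tetramer as my total. A denominator that is too small would hide the fact that these tumor responders are impaired. I will give every sample a tetramer tube, a peptide tube and a no-peptide tube, and list the background-subtracted IFN-γ count alongside the tetramer count. My verdict on function will come from the responders' peptide sensitivity, IFN-γ brightness, TNF-α and CD107a, set against those of responders from spleen and blood.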